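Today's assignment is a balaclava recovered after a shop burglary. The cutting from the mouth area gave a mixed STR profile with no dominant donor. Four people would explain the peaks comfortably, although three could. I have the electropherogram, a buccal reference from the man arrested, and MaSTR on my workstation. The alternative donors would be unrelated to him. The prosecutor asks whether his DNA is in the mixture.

I should report the Overall LR, even though it is labelled "sub-sub-source". It calculates his whole-profile LR in each contributor position and takes the mean, which addresses whether he is there at all. The "sub-source" Simple LR loses track of position between loci and runs higher. If four is one too many, it will probably exceed 1 even for an uninvolved man, whose Overall LR should remain below or around 1. I will run both counts and disclose any disagreement. Since validation is sparse, I will also try non-contributors against deliberately overcounted known mixtures.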